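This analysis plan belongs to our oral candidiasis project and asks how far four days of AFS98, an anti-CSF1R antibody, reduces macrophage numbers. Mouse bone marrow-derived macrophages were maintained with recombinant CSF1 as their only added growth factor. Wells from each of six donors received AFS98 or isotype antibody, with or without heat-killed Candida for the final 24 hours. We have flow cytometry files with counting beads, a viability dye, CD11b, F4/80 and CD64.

A hasty report based on the percentage of macrophages among live cells could miss the loss entirely, because a nearly pure culture stays nearly pure as it shrinks. We will therefore analyze absolute counts.

Cell identity would be a further concern in the acutely infected tongue. There, about four days of CSF1R blockade largely removes Langerin⁺ dendritic cells, which are CD64-high, while Langerin⁻ macrophage-like cells stay near control numbers. Our cells, however, are marrow-derived macrophages grown in CSF1 alone. The wells contain no epithelial dendritic cell population to confuse with them, so ordinary macrophage gating is appropriate.

1. We will confirm from the bench records that all wells were seeded equally and that floating and attached cells were both collected.
2. We will gate beads separately, exclude debris, doublets and dead cells, and count CD11b⁺F4/80⁺ events. CD64 will serve as a supporting marker.
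3. We will calculate macrophages per well as macrophage events × beads added ÷ bead events, divided by the fraction of the harvest that was stained.
4. We will average replicate wells within each donor and condition, making the donor the unit of analysis.
5. For each donor, we will take the natural logarithm of the AFS98 count divided by the matching isotype count, separately for stimulated and unstimulated wells.
6. We will calculate the mean log ratio and its 95% t interval. The percentage reduction is 100 × (1 − exp(mean log ratio)), and the interval limits will be converted in the same way.

A lower count will be reported as a reduction in macrophages caused by CSF1R blockade. It may reflect both poorer survival and less proliferation, and the conclusion will apply to these cultures.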